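Glance at a normal PCR band from a fly line whose transposon has jumped out, and you'd say that the gene is fine. You could be discarding a mutant. Such a line can lack detectable protein, possibly because of a small lesion far from the amplified region.

Likewise, biochemists often accept a drug's binding site only if excess drug stops a light-activated analogue from labelling it. Real sites can fail, possibly because both molecules fit together. Both rules recognise the obvious case and miss the subtle one.

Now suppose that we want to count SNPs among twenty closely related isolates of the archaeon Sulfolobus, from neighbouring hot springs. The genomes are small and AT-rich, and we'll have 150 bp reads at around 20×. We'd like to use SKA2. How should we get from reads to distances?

Somewhere we must separate signal from error, and a rule made for strong evidence will sacrifice the weak. Our equivalent of the band shift or the blocked label is seeing a k-mer five times, SKA2's default. Our subtle cases are variants that happened to get few reads. In bacteria at this depth, those can be most of the SNPs. I'd suspect the same here, making the springs seem more alike than they are.

Fortunately, our rule has a dial. Run `ska cov`, shallowest isolates included, and see where real k-mers start to dominate errors. Set `--min-count` there in `ska build`. In bacteria, about 3 recovers roughly 90% of SNPs. For our archaeon, compare distances across thresholds, and confirm a few pairs by read mapping.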